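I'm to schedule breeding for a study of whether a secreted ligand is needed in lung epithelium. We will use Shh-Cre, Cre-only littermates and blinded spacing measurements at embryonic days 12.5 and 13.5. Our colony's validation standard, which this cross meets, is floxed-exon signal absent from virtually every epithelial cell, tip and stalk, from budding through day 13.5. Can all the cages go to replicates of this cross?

Cre itself might affect growth, but the littermate controls account for that.

Putting everything into one tool would be risky if it spared cells that could cover for the rest. That probably explains how Shh-Cre can leave Wnt5a mutants branching normally while the later Sox9-Cre uncovers defects. Labs report mixed outcomes, which is why each driver and allele pairing needs checking.

For our pairing, that check is the validation standard. It reads the target gene, in individual cells, throughout the relevant period. There is no appreciable reserve of undeleted epithelium to hide a phenotype.

I'll give the cages to this cross, spread replicates over several litters at both stages, and size the study for the smallest spacing change we care about. If we exclude that change, I can call the epithelial gene dispensable for spacing at these stages.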